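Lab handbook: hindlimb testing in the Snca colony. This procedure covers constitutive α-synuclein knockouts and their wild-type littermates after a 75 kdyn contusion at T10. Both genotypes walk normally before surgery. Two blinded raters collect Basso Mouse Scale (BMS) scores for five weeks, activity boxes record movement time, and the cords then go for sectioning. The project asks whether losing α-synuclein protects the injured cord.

1. Build recovery curves from drug-free scores, but judge protection histologically. Knockouts can trail by about two points despite better axon sparing and normal activity.
2. On days 7 and 14, score both genotypes, then inject SKF-81297 (1 mg/kg intraperitoneally). This D1/D5 agonist bypasses dopamine release. Randomize some mice to vehicle to control for retesting.
3. Rescore blind after 15 minutes and subtract the first score. Check movement time to exclude general stimulation.
4. Compare the changes, because a transient gain confined to knockouts suggests weakly driven surviving circuits. Evidence is limited, and rescue does not prove dopamine deficiency.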